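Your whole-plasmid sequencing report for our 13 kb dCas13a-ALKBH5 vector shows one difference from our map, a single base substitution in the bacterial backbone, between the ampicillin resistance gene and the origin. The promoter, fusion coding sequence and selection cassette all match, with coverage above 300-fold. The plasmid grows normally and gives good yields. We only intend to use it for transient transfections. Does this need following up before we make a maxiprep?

No, go ahead with the maxiprep. A single substitution between the ampicillin resistance gene and the origin should have no effect on transient expression, and normal growth and yields show that both elements work. Everything that matters for your transfections matches at ample coverage. Differences like this are common and often just reflect an old error in the backbone map.

Grow the maxiprep from the same clone that was sequenced, save a glycerol stock, and note the substitution on your map. An endotoxin-free kit is worth using, since a 13 kb plasmid is already harder to transfect and endotoxin can reduce viability further.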